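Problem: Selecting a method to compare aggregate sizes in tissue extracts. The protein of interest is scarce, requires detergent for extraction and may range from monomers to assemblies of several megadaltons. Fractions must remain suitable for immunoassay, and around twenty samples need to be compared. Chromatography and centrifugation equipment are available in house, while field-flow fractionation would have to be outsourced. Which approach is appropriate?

Rate-zonal centrifugation on sucrose gradients is the best fit. It covers a broad size range, tolerates detergent, handles six samples per spin and gives fractions that can usually go into an immunoassay. There is also no column matrix to adsorb a scarce protein or trap the largest assemblies.

A reasonable starting point is a 5 mL, 10 to 40% sucrose gradient containing the extraction detergent above its critical micelle concentration. Clarify extracts gently, at about 1,000 to 2,000 g for five minutes, since a hard spin can remove the aggregates of interest. Load 100 to 200 µL at equal total protein and spin in a swinging-bucket rotor at roughly 200,000 g for three hours at 4 °C. Collect about 15 fractions from the top into low-binding tubes, and resuspend the pellet as an extra fraction. Pilot this first, shortening the spin if much of the signal pellets.

Twenty samples will take four spins, leaving one position in each for a pooled reference extract. Distribute the experimental groups across spins. Run standards such as BSA (4.3S), catalase (11.3S) and thyroglobulin (19S) during the pilot, and report positions as approximate sedimentation coefficients, because shape and bound detergent prevent direct conversion to mass. Express each fraction as a percentage of recovered signal, and compare the total with the input.

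Before committing samples, check spike recovery in sucrose and detergent, and confirm that the signal survives a 10 to 30-fold dilution. Aggregates can hide epitopes, so also compare native and denatured aliquots of a few heavy fractions.

Size exclusion on Superose 6 is better if the important differences lie among monomers and small oligomers, which a short spin resolves poorly, although the largest species may merge in the void. Keep detergent in the running buffer, since without it large prion aggregates can appear small, probably by sticking to the matrix until the sample's micelles release them. This may not hold for every preparation or protein, so check that any apparent small oligomers also stay near the top of a gradient. Field-flow fractionation is worth outsourcing only if a few key samples need finer sizing, given its cost, dilution and membrane losses.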